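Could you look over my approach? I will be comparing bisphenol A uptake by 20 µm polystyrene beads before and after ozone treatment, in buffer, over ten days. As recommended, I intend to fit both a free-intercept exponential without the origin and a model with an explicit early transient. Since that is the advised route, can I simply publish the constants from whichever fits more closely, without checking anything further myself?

Do both fits, since forcing one exponential through zero can blend fast and slow uptake and inflate k as much as tenfold. But you must still check them. The free intercept is only a partial cure, and the transient model's extra parameters can improve the fit without delivering the true k.

Confirm that uptake nears a plateau, extending the run if necessary, or estimates can diverge by orders of magnitude. Inspect early and late residuals, vary the starting values, and give a range if the models are indistinguishable. Report the phases separately if k falls well below the forced-zero value, and publish an ozone effect only if it survives both refits.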